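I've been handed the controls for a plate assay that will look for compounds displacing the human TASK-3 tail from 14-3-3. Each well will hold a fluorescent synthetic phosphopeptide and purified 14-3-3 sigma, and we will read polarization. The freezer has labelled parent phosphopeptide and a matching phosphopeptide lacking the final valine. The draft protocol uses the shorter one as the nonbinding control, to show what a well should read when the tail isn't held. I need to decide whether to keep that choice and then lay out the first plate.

My first thought is that this deletion is often given too much credit as a knockout. It keeps most of a reporter off the cell surface, but its phosphopeptide still binds most 14-3-3 isoforms in the low micromolar range. In cells it is also poorly phosphorylated, so the phenotype says little about affinity. With gamma or zeta in the wells, I could get real binding in my supposed blank.

The protein here is sigma, though, and that is the isoform whose binding to the deletion becomes too weak to measure. There are no cells or kinases involved, and both peptides already carry their phosphate. The draft's control is right for this assay. A panel of other isoforms or a phosphorylation gel would tell me nothing about these wells.

So I'll set it up in the ordinary way.

1. I'll dilute both peptides to 10 nM in the same buffer and check that their total fluorescence is comfortably above background.

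2. I'll titrate the parent with sigma from 1 nM to 100 µM to find a working concentration. I want a clear polarization increase while staying below saturation, so that a competitor can still lower the signal.

3. At that concentration, I'll fill one column with parent plus sigma as the bound reference and another with deletion plus sigma as the nonbinding reference.

4. I'll add wells of each peptide without protein, plus buffer blanks, and match the solvent concentration across the plate.

5. Compound wells will get parent and sigma. Once the readings are steady, I'll express each as its fractional drop from the bound reference toward the nonbinding one, and flag any compound that changes total fluorescence.

I'm keeping the deletion phosphopeptide, and it goes on the plate map as the nonbinding control for sigma.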